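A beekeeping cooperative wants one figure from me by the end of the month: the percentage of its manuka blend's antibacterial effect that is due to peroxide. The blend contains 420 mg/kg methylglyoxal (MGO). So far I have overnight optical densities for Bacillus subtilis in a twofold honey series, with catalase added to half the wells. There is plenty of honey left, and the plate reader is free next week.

Those endpoints will not do. Below its inhibitory concentration, manuka mostly postpones growth, so I need 24-hour curves.

The bigger issue is attribution. Catalase can relieve inhibition by MGO itself, and I would be counting that relief as peroxide. I must therefore run artificial honey with 420 mg/kg MGO beside the blend, identically diluted, both with and without catalase.

I will time each well to 10% of the untreated maximum blank-corrected OD, then subtract the time for broth with matching catalase treatment to get its delay. Wells that never get there are listed as over 24 hours and left out of the arithmetic.

At each dose, let P be the delay catalase removes from the blend, R the delay it removes from the MGO mixture, and D the blend's delay without enzyme. The cooperative gets a range, roughly (P − R)/D to P/D. If P is not convincingly above R, peroxide activity remains undemonstrated. Since this correction is unvalidated and assumes additive delays, I will check it with a direct peroxide assay.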